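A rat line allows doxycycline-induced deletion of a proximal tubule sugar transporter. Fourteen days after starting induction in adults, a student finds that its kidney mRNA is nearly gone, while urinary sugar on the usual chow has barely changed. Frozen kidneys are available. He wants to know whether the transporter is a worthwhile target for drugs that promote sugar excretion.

1. Does the urine rule out this target?

No. Long-lived tubular cells can retain working transporter for weeks without its mRNA, especially in cortex.

2. What should he measure first?

He should blot cortical membranes apart from medulla and calculate one minus the knockout-to-control ratio of normalized signal, seeking roughly 90% loss.

3. How should he repeat the experiment?

He should try week five, after a doxycycline booster on days 28–30, adding a sugar load to challenge spare capacity. That timing comes from one mouse transporter, so rats need their own protein time course.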